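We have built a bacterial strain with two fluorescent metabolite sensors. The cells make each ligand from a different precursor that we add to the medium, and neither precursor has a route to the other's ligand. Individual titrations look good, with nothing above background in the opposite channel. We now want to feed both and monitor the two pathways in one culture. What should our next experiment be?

Test the mixture, because a substrate that is silent alone can still amplify another's response, even at low doses. Using unsaturated concentrations and biological replicates, measure cultures given nothing, A, B, and both. For A's sensor, compute E = (F_AB − F_B)/(F_A − F_none) from mean fluorescence, then reverse the roles. Independence predicts 1, although your host could show enhancement or suppression. If E deviates reproducibly, titrate the co-substrate down and delete the suspected connecting enzyme, even if its product cannot become the ligand. Then repeat all four conditions and recalibrate both sensors.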